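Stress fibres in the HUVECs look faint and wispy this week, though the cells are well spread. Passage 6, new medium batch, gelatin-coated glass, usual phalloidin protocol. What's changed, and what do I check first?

My best bet is the new medium. HUVEC stress fibres depend strongly on serum factors that activate RhoA, so a different serum lot or a missed supplement can leave cells well spread but with fine fibres. First check that everything was added at the right concentration, and whether the serum lot changed.

Then plate the same cells in old and new medium for 24 hours, borrowing a known good bottle if necessary. Include an extra coverslip in new medium treated with thrombin at 1 U/mL for 5 to 10 minutes before fixing, and stain everything together. If old medium restores the fibres, change lots or remake the batch. If thrombin gives thick, bright fibres, the stain works and your cells are simply more relaxed.

If even the thrombin coverslip is faint, suspect staining or fixation, particularly if the cortical actin is dim too. Use a fresh phalloidin aliquot and fresh methanol-free 4% formaldehyde, warmed to 37°C, for 10 to 15 minutes, since methanol spoils phalloidin binding. Follow with 0.1% Triton for 5 minutes and stain for 30 to 60 minutes. Keep the rinse before fixation brief and warm, with calcium and magnesium present. A good older slide imaged at its original settings will quickly check the microscope, provided it hasn't faded.

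If the stain works but both media give weak fibres, compare density and time since plating with your earlier runs. Confluent, settled HUVECs normally trade central fibres for a junctional actin rim, so match the seeding density and fix at about 60 to 70% confluence if you want prominent fibres.

Passage 6 is usually fine, though some lots start drifting around then, and good spreading makes the gelatin an unlikely cause. If nothing above explains it, thaw a passage 2 to 4 vial onto freshly coated glass and test for mycoplasma. Once you find a medium lot that works, reserve enough to finish the series.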